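# Separating all-α from all-β proteins with residue networks

Mean degree and mean clustering separate all-α from all-β proteins in Cα networks with a cutoff near 5.5 Å. At the customary 7.0–8.5 Å, the classes overlap. The cutoff causes this overlap, so sweep it before rejecting the measures.

The window is narrow. Separation appears below about 6 Å, but by 5.0 Å clustering falls to nearly zero, and the classes swap positions and no longer separate clearly.

1. Link residues whose Cα atoms are under 5.5 Å apart, including chain neighbours.
2. Calculate mean degree k = 2E/N, for E links and N residues. Calculate mean clustering C as the residue average of 2t/[d(d−1)], where d is a residue's degree and t counts links among its neighbours.
3. Fit a logistic regression on k and C. Roughly 50–80 labelled proteins per class is workable for fitting.

For a wider working range, link only chemically interacting residues. Ignoring hydrogens, connect two residues when any of these conditions holds:

- They are consecutive.
- A hydrogen-bond donor and acceptor lie within 3.8 Å.
- Side-chain carbons of Ala, Val, Leu, Ile, Met, Phe, Trp, Pro or Tyr lie within 5.0 Å.
- Side-chain nitrogen and oxygen atoms of Arg, Lys, His, Asp or Glu lie within 6.0 Å.
- Disulfide sulfurs lie within 2.2 Å.

Tune the hydrogen-bond cutoff first. Separation fails at 3.2 Å and is visible from 3.4 to 5.0 Å, weakening above 3.8 Å. Moving the hydrophobic cutoff around 5.0 Å changes little. Simply linking all heavy-atom contacts within 5.0 Å does not separate the classes.

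Expect either working network to classify about nine in ten proteins or more correctly, possibly fewer on unfamiliar families. This applies to ligand-free crystal structures resolved to better than 2 Å, without chain gaps. Performance on lower-resolution, ligand-bound or predicted structures is not established. Mixed α+β and α/β proteins overlap both pure classes, so this method cannot reliably assign them.

To check your own structures, score Cα cutoffs of 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å on held-out families. If accuracy stays high around the best cutoff, use it and report the window. If the window is too narrow, test the chemical network. If nothing separates, inspect coordinates and labels, then try other measures.

If you cannot run the check, use the chemical network at 3.8 Å and call proteins above C = 0.915 − 0.0564k all-α. With only Cα coordinates, use 5.5 Å and the boundary C = 0.6191 − 0.0593k, identifying each side with known proteins.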